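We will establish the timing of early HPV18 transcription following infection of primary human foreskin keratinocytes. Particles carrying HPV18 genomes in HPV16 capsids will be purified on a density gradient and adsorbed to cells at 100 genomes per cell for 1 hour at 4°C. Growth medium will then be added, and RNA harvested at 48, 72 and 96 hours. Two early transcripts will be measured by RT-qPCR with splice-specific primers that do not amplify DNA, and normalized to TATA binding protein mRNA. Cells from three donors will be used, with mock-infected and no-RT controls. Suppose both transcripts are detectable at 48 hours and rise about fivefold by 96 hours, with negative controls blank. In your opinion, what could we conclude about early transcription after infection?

I'll begin with what produces this signal. The primers require a splice junction, so they respond to viral RNA that has been transcribed and processed in a cell. Input genomes can't supply that directly, and the blank no-RT and mock controls support this.

Could unpackaged DNA have entered the keratinocytes and provided the template? No nuclease step is mentioned, so I can't assume there is none. But the gradient separates most free DNA from capsids, and primary keratinocytes take up and express naked DNA very poorly without a transfection reagent. A small residue from a dose of just 100 genomes per cell would have to compete with particles adapted to deliver DNA to the nucleus. If capsid-mediated infection were absent, I'd expect little or no signal. Neutralisation with an HPV16 antibody would confirm the route, but the interpretation doesn't depend on it.

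I also wonder about spliced RNA carried over from the producer cells. Any that survived purification should decay or be diluted after inoculation, so it can't reasonably explain a fivefold rise between two and four days.

Finally, the rise is measured against TATA binding protein mRNA, which could shift as the cultures become denser. It would have to fall about fivefold to explain the result. That is unlikely in healthy cultures and would show as a delay of over two cycles at equal RNA input.

I would conclude that the particles deliver transcriptionally active HPV18 genomes, that spliced early transcripts are present by 48 hours, and that their relative abundance rises about fivefold by 96 hours. Transcription therefore begins sometime within the first 48 hours, and locating its onset would need earlier harvests. The increase could reflect more cells beginning expression, more genome copies or more RNA per genome, which these measurements don't separate.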